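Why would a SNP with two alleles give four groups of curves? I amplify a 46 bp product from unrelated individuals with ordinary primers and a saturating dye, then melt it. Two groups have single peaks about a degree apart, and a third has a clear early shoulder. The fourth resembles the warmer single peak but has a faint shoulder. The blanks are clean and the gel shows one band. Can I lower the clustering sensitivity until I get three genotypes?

The faint shoulder is the telling detail, because it suggests heteroduplexes, and therefore a second kind of heterozygote. Forcing three clusters would probably label these samples homozygous.

Your primers occupy most of those 46 bases, so any neighbouring variant is likely to sit beneath one. People often excuse a mismatch at the 5' end because the polymerase can still extend. Yet it can weaken binding to the original chromosome, giving that allele a late start from which it never recovers. The curve slides toward the homozygote of the perfectly matched allele. If that allele's share is p, the expected heteroduplex fraction is 2p(1-p), so a 90:10 product has only 18% instead of 50%.

Here is how to settle it.

1. Align whatever sequences exist for your population, and look for variants under every base of both primers. Keep some backup markers.
2. Examine normalised and derivative plots for about two dozen diverse individuals. There should be one heterozygote shape and at most two homozygote curves, usually 0.6 to 2 °C apart, though these may overlap for A/T or G/C SNPs.
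3. Rerun anything else to rule out loading errors. If it stays odd, leave it uncalled.
4. Sequence roughly 500 bp centred on the SNP, using flanking primers, from one odd sample, one ordinary heterozygote and one homozygote. Compare both binding sites with your oligos. The short product cannot answer this, because its ends are the oligos themselves.
5. Abandon the assay if either site varies. For an indispensable SNP, type by sequencing, or relocate the primer and revalidate.
6. Verify any assay you keep with replicates and sequences from each cluster. Include homozygotes, since total loss of one allele looks normal, and recheck in each new population.

The 5' explanation has only modest support, and some such mismatches will be harmless. Sequencing will show whether your fourth group really is heterozygous.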